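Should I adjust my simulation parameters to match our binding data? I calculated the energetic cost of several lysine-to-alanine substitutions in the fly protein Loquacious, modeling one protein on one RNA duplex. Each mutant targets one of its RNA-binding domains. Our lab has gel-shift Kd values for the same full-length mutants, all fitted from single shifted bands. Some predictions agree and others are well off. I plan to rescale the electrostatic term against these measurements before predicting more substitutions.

Measure the size of the experimental complexes across protein concentrations before you tune anything. Use gel filtration on the wild type and every mutant with RNA, choosing at least three concentrations through each binding transition, and identify the protein-containing fractions by immunoblot. An unchanging peak argues for a defined species. One that gains apparent mass suggests multimers.

Your calculation contains one protein per duplex, but a single band gives no such guarantee. In TRBP, a human relative of Loquacious, crippling one domain can give a bigger, slower complex despite poorer binding, apparently through self-association. If that happens here, rescaling would build protein assembly into your electrostatics and distort later predictions. The evidence is limited to tagged recombinant proteins in vitro, and the related PACT does not seem to respond this way, so test your own samples.

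Complete the check as follows.

1. Give the column two controls. Free RNA shows where the duplex elutes, often earlier than its mass predicts. Free protein reveals assembly that needs no RNA. Column masses give only rough stoichiometries, so turn to light scattering when several compositions fit.

2. Rerun the variants in adjacent lanes with trace RNA, covering subnanomolar through micromolar protein. Use low and high wild-type doses to mark its complexes. A retarded mutant band is suspicious, although altered charge or shape could contribute.

3. Titrate unlabeled duplex into assembled complexes. The appearance of a faster complex suggests that extra subunits are transferring to the new RNA. Immediate release of free probe leaves both a 1:1 complex and a stable oligomer possible.

4. Compute ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only where the two stoichiometries match, and calibrate only where they also match your model. Report the remainder as apparent Kd values with sizes. Do not apply a blanket correction, because avidity and protein sequestration push in opposite directions.

5. Cross-check with isolated domains or deletions demonstrated to be monomeric, and simulate those same constructs. Disagreement that persists there is a better reason to revisit your parameters.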